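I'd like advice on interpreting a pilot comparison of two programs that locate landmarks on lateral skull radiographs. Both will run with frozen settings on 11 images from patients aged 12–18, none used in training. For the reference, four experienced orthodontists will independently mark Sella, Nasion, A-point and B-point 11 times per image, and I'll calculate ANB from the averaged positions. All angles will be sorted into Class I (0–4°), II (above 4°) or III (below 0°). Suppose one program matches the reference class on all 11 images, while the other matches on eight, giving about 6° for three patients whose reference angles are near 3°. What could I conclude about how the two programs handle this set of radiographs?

If this comparison misled you, the likeliest hidden step would be the reference, because averaging 44 marks removes scatter but keeps any bias the orthodontists share. A-point is the natural suspect, since it lies on a faint contour. However, moving ANB by 3° takes roughly 3 mm of horizontal error at A-point. Four experienced readers would have to err that far on average, in the same direction, on three images, with the first program also landing in their class. That is unlikely.

The class boundary could also exaggerate a trivial difference, as when 3.9° and 4.1° receive different labels. Here your reference is about 1° inside Class I and the program is about 2° beyond it. Slight reference uncertainty would not close that gap.

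You could therefore conclude that the first program reproduces the expert classification better on these radiographs, while the second overestimates ANB by about 3° in three patients, wrongly moving them from Class I to Class II. Matching all 11 classes does not establish exact landmark placement, since Class I is 4° wide and Sella does not affect ANB, and the ranking applies to this set. Report the signed angle differences alongside the classes, and overlay the landmarks on those three images to see whether A-point is too far forward, B-point too far back or Nasion displaced.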